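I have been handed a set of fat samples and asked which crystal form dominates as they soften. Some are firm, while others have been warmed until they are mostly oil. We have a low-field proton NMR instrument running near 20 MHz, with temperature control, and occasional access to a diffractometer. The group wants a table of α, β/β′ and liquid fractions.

My first thought is one Gaussian, one damped sinc and one liquid term. But a lone sinc probably cannot match real β/β′ crystals, and the Gaussian would take the remainder. I could assign a quarter of the signal to nonexistent α and name the wrong dominant form in the softer samples.

So I will acquire 100 µs of free induction decay, then CPMG echoes until the liquid has decayed. I will fit everything together by non-negative least squares, freeing only amplitudes.

For α, I will allow exp[−½(t/T)²] only within 11–13 µs. For β/β′, I need exp[−½(Bt)²]·sin(At)/(At) across A = 0.145–0.190 rad/µs, plus exponentials of 17–45 µs. I will optimise B on a well-tempered sample, expecting 0.060–0.067 µs⁻¹, and freeze it. Exponentials from 50 µs to 2 ms will represent semisolid, and those from 2 ms to 1.2 s will represent liquid.

My table will show each class's share of the summed amplitudes, with semisolid separate. Support beyond cocoa butter is thin, so I will run replicates and check representative samples by diffraction.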